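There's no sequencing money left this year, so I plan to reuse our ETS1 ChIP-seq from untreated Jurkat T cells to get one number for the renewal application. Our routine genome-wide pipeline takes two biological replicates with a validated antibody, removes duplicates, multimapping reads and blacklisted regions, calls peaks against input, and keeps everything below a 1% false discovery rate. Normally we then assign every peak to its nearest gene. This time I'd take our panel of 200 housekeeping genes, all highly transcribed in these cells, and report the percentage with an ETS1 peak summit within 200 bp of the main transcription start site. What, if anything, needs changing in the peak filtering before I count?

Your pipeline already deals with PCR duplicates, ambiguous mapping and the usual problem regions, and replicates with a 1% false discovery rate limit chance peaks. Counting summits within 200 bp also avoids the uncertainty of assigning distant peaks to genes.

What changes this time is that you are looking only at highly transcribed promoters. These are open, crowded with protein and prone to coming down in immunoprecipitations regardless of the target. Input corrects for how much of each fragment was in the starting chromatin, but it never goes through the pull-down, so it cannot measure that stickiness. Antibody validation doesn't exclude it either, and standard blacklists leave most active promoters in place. Still, the mere possibility of background doesn't make these poor calls, so I should consider whether your panel is a plausible place for ETS1 to sit. It plainly is. The factor favours exposed DNA, housekeeping promoters often contain its recognition sequence, and you have a validated antibody and two replicates. Open chromatin is where you would expect its real sites to be.

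A significant peak would be harder to believe in a closed stretch of the genome, and your routine of assigning every peak to a gene would let those through. For that analysis, an extra accessibility filter could matter. Here, high transcription tells you that the start sites are already open, and the 200 bp limit shuts out distant peaks. However many questionable calls remain elsewhere in the file, they enter neither your numerator nor your denominator, which is fixed at 200 genes.

So nothing in the peak filtering needs changing, and you can count from the data you have. For the application, I would write, "X% of 200 highly transcribed housekeeping genes have an ETS1 ChIP-seq summit within 200 bp of the main transcription start site in Jurkat cells, with peaks called against input at a false discovery rate below 1%."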